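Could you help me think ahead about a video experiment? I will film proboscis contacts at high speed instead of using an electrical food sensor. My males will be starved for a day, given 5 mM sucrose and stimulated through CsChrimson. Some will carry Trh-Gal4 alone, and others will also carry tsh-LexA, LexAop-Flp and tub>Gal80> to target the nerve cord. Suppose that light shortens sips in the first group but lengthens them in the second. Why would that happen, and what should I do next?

That reversal is what these lines do in hungry males, and filming them does not change which neurons you stimulate. Your second genotype labels cord cells plus a few brain cells in the lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) clusters.

Which of them produces the longer sips is still unknown. The SEL cells lie in a position like that of sugar-responsive neurons and may encourage feeding, or cord neurons may do it alone, perhaps by slowing locomotion. The opposite signs cannot decide this, because a handful of brain cells can work against the brain population overall.

Start by imaging tagged CsChrimson in several brains and cords of the filmed genotype, with the full driver and effector-free siblings at matching settings. That tells you which cells are candidates. Then try eliminating the brain expression, checking that it vanishes while the cord is unaffected. Film those flies starved beside the original flip-out, each with unlit controls. Full lengthening favors the cord, whereas a loss confined to the new flies makes SEL and PLP worth pursuing too. Meanwhile, credit all three groups jointly.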